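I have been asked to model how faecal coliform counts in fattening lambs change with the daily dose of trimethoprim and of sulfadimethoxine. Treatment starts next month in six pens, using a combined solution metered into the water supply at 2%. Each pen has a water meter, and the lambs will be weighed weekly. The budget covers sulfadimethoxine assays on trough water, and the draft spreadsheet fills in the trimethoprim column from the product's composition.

My model needs two doses, and this spreadsheet measures only one. Trimethoprim dissolves poorly and can reach troughs at roughly a twentieth of target while sulfadimethoxine arrives almost in full. I could end up describing the response to a dose the lambs never drank. Above all, I need funding to assay both drugs in trough water.

1. I will divide each trough target by the pump fraction. At 0.02, the stock must be 50 times stronger. Published solubility only flags risk, since delivery can fall below what a saturated stock would supply.

2. I will hold trial stock in farm water, at shed temperature, for a full renewal interval. Neither an even appearance nor an organic diluent proves that it will deliver.

3. I will assay both drugs in the stock and several troughs before every renewal and about 1, 4, 8 and 12 hours afterwards.

4. I will calculate recovery as measured concentration divided by target. If both start low, the lines are probably filling, which can take 12 hours. If one stays low, it is being lost selectively, and comparing stock with troughs will help locate the loss. I would then try weaker stock at a higher pump fraction, or another formulation, and assay again.

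5. I will sum concentration (mg/L) times intake (L/kg) across each day's intervals for each drug. These doses go into the model. Anything unassayed becomes "not determined", with a footnote giving the nominal dose and warning that delivery may have been far lower.

6. I will check daily for deposits, flush after treatment and continue sampling, because trimethoprim can linger for three days or more.

The evidence for such losses covers one product and one water system, so only my own assays can give their size here. Before attributing any systemic effect to both drugs, I will also check plasma, since weaned lambs get very little oral trimethoprim into their blood.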